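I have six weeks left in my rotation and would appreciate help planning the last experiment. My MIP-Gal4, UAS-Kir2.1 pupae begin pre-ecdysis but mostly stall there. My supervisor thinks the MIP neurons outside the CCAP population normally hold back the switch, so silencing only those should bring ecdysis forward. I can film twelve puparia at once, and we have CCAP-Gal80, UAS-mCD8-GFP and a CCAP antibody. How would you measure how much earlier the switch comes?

Request Pburs-Gal80 or Burs-Gal80 today, and make it your main protective line. The CCAP-Gal80 on your shelf does not fully shut off MIP-Gal4 in abdominal neuromeres 1–4, where the neurons that trigger ecdysis sit. The bursicon lines do suppress it there. What counts is whether each cell gets enough Gal80 to handle its Gal4, and a co-expressed gene's promoter can do that better.

This matters because you want the size of an advance. Fully silencing those cells stretches a wait of roughly nine minutes to over an hour, or blocks the switch. Partial silencing could therefore eat into your effect, though that bias has not been measured.

First, sketch the cells you must keep, segment by segment. Those in 1–4 have priority, and they make allatostatin CC and both bursicon subunits as well as CCAP and MIP.

Second, weigh the lines available for those markers. I would build MIP-Gal4, UAS-Kir2.1 with Pburs-Gal80, since Pburs is expressed more narrowly than Burs, and keep CCAP-Gal80 for comparison.

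Third, expect the CCAP/MIP neurons of 8–9 to remain silenced, as they reportedly lack bursicon. If you need them too, try both Gal80s together and verify that untried combination.

Fourth, put your GFP reporter under MIP-Gal4 with each Gal80, dissect at pupal ecdysis, and label GFP and CCAP. In every relevant segment, you want CCAP without GFP in the protected cells, with GFP persisting in your targets. Keep this step even if time is short, because my preference comes from qualitative staining in wandering larvae, and your insertions may differ.

Finally, film each Gal80 genotype, the genotype without Gal80 and the parental controls, scoring minutes from first pre-ecdysis movement to first ecdysis movement. Use the images to judge whether disagreements reflect leak or different coverage. An early switch with CCAP-Gal80 would not establish full protection, since it can happen despite the leak.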